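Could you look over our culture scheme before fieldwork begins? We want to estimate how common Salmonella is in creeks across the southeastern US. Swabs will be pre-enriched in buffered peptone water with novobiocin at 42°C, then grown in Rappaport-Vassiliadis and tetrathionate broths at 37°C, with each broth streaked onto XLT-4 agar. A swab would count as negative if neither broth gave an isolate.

Add one plate before calling any swab negative. In creek swabs from your region, this scheme can overlook a fifth or more of the positives, because both broths miss some Salmonella that grows straight from the pre-enrichment. Hold on to that culture, and when both broths are negative, streak it onto XLT-4 at biosafety level 2. Incubate at 37°C for 24–48 hours, purify suspect colonies, and confirm them with Salmonella antiserum. This plate isn't proven as a replacement for the broths, so keep them and count confirmed isolates from any route.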